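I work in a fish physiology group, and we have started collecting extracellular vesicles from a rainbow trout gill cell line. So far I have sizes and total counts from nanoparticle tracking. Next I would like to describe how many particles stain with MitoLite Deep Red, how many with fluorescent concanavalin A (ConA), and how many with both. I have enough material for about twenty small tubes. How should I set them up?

The tracker counts a particle as fluorescent only when its label shines above a detection threshold, so anything that weakens labeling removes counts. ConA applied alongside MitoLite can remove almost all MitoLite counts, unrelated targets notwithstanding.

Let your vesicles sit with MitoLite in darkness for roughly an hour, then supply ConA for a second hour. Prepare matching one-dye tubes in replicate, and check that each color labels a similar share of scatter particles with and without its partner. That timing is a guess, and these controls will show whether it suits trout vesicles.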